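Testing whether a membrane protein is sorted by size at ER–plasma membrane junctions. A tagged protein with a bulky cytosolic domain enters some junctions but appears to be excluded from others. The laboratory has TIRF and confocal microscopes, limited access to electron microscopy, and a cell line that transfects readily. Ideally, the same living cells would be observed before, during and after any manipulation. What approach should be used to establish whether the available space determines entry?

Use reversible, light-induced tethers of different lengths to set the gap, and watch the protein by TIRF. If space determines entry, short tethers should exclude it and longer ones admit it.

1. Build an iLID/SspB pair with one half on the plasma membrane and the other on the ER. Insert rigid helical spacers adding roughly 0, 5, 10 and 20 nm, keeping the anchors identical. Flexible linkers define spacing poorly.

2. Label the protein and tether in red and far-red, since GFP imaging activates iLID. Choose low expressers, matched across constructs, and start with the micromolar-affinity SspB to limit dark binding.

3. Record two minutes of baseline, five minutes of activation and initially 30 minutes of recovery. Try 100 to 200 ms pulses of 488 nm light every five seconds. Longer rigid spacers make contacts that form faster, grow larger and dissolve more slowly and less completely, so time recovery for each construct and confirm that contact area returns to baseline before scoring a cell as released. The strongest result is a junction that admits the protein, loses it upon tightening and regains it after release.

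4. Measure protein intensity inside each junction relative to the adjacent membrane, comparing junctions of similar area. Normalise to a small reporter with the same anchor, because ER moving towards the coverslip brightens in TIRF. Aim for 15 to 20 cells per construct across three transfections.

5. Vary the protein too, by deleting the bulky domain and replacing it with inert domains of increasing size. Larger versions should need longer tethers. Exclusion that follows tether density suggests crowding, while exclusion unique to the native domain suggests a specific interaction.

6. Spend your electron microscopy time measuring gaps with the shortest and longest tethers, ideally after high-pressure freezing. Spacers tilt, so their lengths are only nominal.

If you need the green channel, FKBP/FRB tethers with about 100 nM rapamycin are a robust alternative, but they are effectively irreversible, so you lose the recovery phase. Constitutive tethers are simpler still for finding the useful length range first.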